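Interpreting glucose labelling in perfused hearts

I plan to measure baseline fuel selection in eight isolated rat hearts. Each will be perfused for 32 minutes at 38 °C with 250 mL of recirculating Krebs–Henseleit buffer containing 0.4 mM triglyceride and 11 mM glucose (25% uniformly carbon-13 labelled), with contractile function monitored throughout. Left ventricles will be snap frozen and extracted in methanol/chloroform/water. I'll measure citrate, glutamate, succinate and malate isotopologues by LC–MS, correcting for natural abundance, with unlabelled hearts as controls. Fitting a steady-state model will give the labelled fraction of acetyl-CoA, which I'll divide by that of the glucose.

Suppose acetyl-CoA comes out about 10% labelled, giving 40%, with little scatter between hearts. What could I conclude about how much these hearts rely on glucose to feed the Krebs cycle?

The reservoir holds 2,750 µmol of glucose and 100 µmol of triglyceride. A heart uses roughly tens of micromoles of glucose and a few of triglyceride in 32 minutes, so neither runs out.

Labelling must also approach steady state. A cycle flux of roughly 2–3 µmol/min/g, against about 5–10 µmol/g of intermediates and exchanging amino acids, gives turnover in a few minutes. Any remaining lag should cause only a small underestimate.

Could the result depend on the tracer fraction or metabolite chosen? Enzymes barely distinguish labelled glucose, so changing its fraction changes acetyl-CoA labelling proportionally, and the division cancels it. Ten percent labelling is readily measurable after natural abundance correction. All four metabolites inherit label from the same acetyl-CoA, and anaplerotic dilution is modest in a well-oxygenated heart, so large disagreement is unlikely.

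The reasonable conclusion is that perfusate glucose supplies about 40% of the acetyl-CoA entering the Krebs cycle under these conditions. The remaining 60% comes from unlabelled sources, chiefly supplied and stored triglyceride, with some glycogen. This is a share of acetyl-CoA supply in the isolated heart; an absolute oxidation rate would also require a measurement such as oxygen consumption.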